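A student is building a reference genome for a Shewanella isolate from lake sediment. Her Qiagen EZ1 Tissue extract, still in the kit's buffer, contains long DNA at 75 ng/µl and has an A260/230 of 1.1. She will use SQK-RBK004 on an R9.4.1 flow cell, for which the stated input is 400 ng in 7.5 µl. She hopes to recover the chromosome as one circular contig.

Question 1. What should she put in the tube, and why is 5.3 µl of extract a poor choice?

She should use 2 µl of extract and 5.5 µl of nuclease-free water. Although 5.3 µl supplies 400 ng, it far exceeds the 2 µl above which EZ1 buffer is said to inhibit library preparation, possibly through its sodium azide. More DNA could then produce fewer reads.

Question 2. Does either the reduced mass or the absorbance ratio call for cleanup?

Neither does. She has 2 × 75 = 150 ng, and closure is achievable with around 125 ng. A low A260/230 is expected from this buffer. Transferring the DNA into water with 1× AMPure beads would make sense if she had far less or needed the full input.

Question 3. How certain is the volume limit, and how could she test it?

It is only reported, and its cause is unproven. A buffer effect should apply across species, but she can barcode 2, 4 and 6 µl separately, include a bead-cleaned control and compare yields.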